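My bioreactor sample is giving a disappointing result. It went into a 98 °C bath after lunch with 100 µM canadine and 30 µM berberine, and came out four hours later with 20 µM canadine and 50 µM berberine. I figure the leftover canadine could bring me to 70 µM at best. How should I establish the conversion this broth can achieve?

Extend the heating to about 36 hours, and let berberine decide when you stop. Leftover canadine sets no ceiling, because your missing 60 µM probably includes partly oxidized material that converts slowly. Newly formed product could roughly quadruple.

Pull replicate capped tubes twice daily through 48 hours, continuing if berberine still rises beyond their scatter. Subtract your initial 30 µM from the level it settles at, then divide by 100 µM for net yield. Some broths approach 80% while others give nearer a third, so rely on your own measurement.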